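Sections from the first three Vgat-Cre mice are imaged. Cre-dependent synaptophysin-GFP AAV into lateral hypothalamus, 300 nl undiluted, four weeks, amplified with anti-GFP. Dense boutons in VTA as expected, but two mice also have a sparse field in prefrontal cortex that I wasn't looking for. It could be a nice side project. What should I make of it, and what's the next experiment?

It could be a real sparse projection, but my first suspicion is that virus reached neighboring GABAergic neurons in those two mice. A 300 nl injection can spread beyond lateral hypothalamus, and both zona incerta and basal forebrain project to cortex. Your existing tissue should help separate the possibilities.

1. Check for spread by mapping GFP-positive somata in all three mice, including along the needle track. Labeling outside the target in only the two positive mice would be telling. If the negative mouse simply has weaker expression, a real projection remains plausible.
2. Consider Cre-independent expression, which undiluted virus and antibody amplification can make visible. Nearby orexin and MCH neurons project to cortex, so stain the injection site for both and look for overlap with GFP.
3. Confirm that the puncta are boutons. They should form strings, usually mainly on the injected side. Lipofuscin glows in several channels, and antibody aggregates sit on section surfaces.

Next, I'd inject four Vgat-Cre mice with 50 to 100 nl at roughly 1 to 3 × 10¹² vg/ml, ideally using a Cre-dependent construct that also fills the axons. Include two Cre-negative littermates given the original dose, and keep the four weeks and staining identical. Cortical boutons in those littermates would indicate leak, while persistence after small, confined injections with clean controls would support your projection.

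If it holds, confirm it from the other end. Inject about 200 nl of cholera toxin B into the prefrontal area where you saw boutons, wait seven to ten days, and combine tracer detection with Vgat in situ hybridization. This shows where the source cells lie without depending on Cre. Double-labeled cells within lateral hypothalamus in several mice would justify the side project, with ChR2 and slice recording as the next test.

Before ordering anything, look through lateral hypothalamus and zona incerta injections in the Allen connectivity atlas and compare their cortical layer patterns with yours.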